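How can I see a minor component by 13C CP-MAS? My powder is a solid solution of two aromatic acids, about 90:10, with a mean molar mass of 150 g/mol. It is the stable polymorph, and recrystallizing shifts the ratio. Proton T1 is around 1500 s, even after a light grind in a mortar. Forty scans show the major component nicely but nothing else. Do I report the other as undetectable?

Calling it undetectable would mistake a shortage of scans for a limit of the technique. You may be able to scan about a thousand times faster, which is worth roughly thirtyfold in signal-to-noise.

Save some powder and record its diffraction pattern. Add 1.5 mg of anhydrous copper(II) chloride per 100 mg, about 1.6 mol%, and **ball-mill it dry at 30 Hz for half an hour**. A dry salt sounds unlikely to relax crystal interiors, but this treatment can take a T1 like yours to about a second with the polymorph intact. Spin diffusion is the probable reason.

Experience is limited to one system, so check yours. Rerun diffraction, looking for extra phases, a halo, or peak shifts that signal altered composition. If any appear, start over with milder milling.

Next, run saturation recovery with log-spaced delays from 0.01 to 30 s, plus several far longer ones. Slow recovery calls for more milling or copper, followed by another look at structure and linewidths. Recycle at 1.3 × T1 overnight, and confirm any fitted populations independently on untreated material.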